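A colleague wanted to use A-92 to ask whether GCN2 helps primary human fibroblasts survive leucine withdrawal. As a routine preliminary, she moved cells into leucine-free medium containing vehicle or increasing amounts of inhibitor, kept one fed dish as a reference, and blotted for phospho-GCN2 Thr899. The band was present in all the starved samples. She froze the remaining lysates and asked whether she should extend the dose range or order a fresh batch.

The only activity this blot reports is GCN2 phosphorylating itself. A-92 can leave that largely intact while blocking phosphorylation of eIF2α, so her batch may be working well. Going higher risks doses at which the compound drives eIF2α phosphorylation on its own.

She should first probe the frozen lysates for phospho-Ser51, total eIF2α and a loading control. She then needs to repeat the series in twofold steps in both fed and starved cells, because without fed, drug-treated dishes she cannot separate weak inhibition from stress caused by the compound.

For each lane, she should divide phospho-eIF2α by total and subtract the fed vehicle ratio. Dividing each starved, drug-treated value by the starved vehicle value then gives the share of the response remaining. The right dose is the smallest that leaves almost none and causes no rise in fed cells, whatever Thr899 shows.

This advice rests on limited UV work, and findings differ between laboratories. She should verify it against starved GCN2-depleted fibroblasts, whose phospho-eIF2α level becomes the target if other kinases contribute.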